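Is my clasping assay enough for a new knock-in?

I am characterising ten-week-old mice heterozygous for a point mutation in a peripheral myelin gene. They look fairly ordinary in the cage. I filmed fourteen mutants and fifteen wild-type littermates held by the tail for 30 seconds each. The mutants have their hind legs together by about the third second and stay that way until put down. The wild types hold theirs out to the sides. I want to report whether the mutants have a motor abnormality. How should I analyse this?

Most people would start by scoring each video for clasping and comparing the genotypes, and that is the right choice for your data.

Young heterozygotes do deserve a second thought. When neuropathy is mild, a mouse may hold a normal spread for the first couple of minutes and only then let its legs drift together, long after a routine test has ended. Had your mutants looked normal, I would have suggested filming a single six-minute suspension, with ethical approval, and measuring the angle between the hindlimbs at 1–2 and 4–5 minutes. But yours close by the third second, so your videos already contain the abnormality.

Here is how I would proceed.

1. Rename the files so that the scorer cannot tell the genotypes.
2. Write down what counts as clasping, such as both hindlimbs drawn toward the midline and held there. Disregard moments when the animal twists or climbs.
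3. Have the scorer record whether each mouse clasps, when it starts, and whether it lasts to the end.
4. Decode the files and confirm that the wild types were scored as spread. Frequent clasping in controls would make you question the handling or the background strain.
5. Compare the proportions with Fisher's exact test, using one outcome per mouse.
6. Report the age, group sizes, scoring rule and 30-second duration with the result.

Closure from the outset suggests marked impairment, even in an animal that gets around its cage well. It does not locate the fault, because brain and spinal cord disorders can produce the same posture. Add rotarod testing and nerve conduction before attributing it to peripheral neuropathy.

There is no need to repeat the suspension for longer. That would be stressful for the mice, and your question can be answered from the recordings you have.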